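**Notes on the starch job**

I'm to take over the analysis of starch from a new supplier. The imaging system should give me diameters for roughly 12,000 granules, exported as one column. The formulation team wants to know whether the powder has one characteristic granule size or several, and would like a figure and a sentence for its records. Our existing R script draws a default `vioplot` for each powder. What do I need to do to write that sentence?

The main thing is that I can't take the answer from the script's outline. Default `vioplot` shows two equal Gaussian groups about 2.5 within-group SD apart as one lump, and having 12,000 granules won't rescue it. Too much smoothing is the likely reason, but as that isn't settled I'll use other methods instead of just adjusting the bandwidth. The box can stay for the median and quartiles.

First I'll ask for diameters at full precision, with no rounding into size bins, and run `diptest::dip.test(diam)`.

Next I'll draw `DataVisualizations::MDplot(diam)` and look for substantial peaks. It may overstate little bumps, so those won't count. I'll compare the shape with `quantile(diam)` and `range(diam)`. A default bean or ridgeline plot would be a poor second opinion, since both can make peaks out of uniform data and spill past hard limits such as zero diameter.

Should the test and picture conflict, I'll simulate at my own n. I can use `runif(n)` for flat data, `rnorm(n)` for one group and `c(rnorm(n/2), rnorm(n/2, mean = d))` for two, with d at 2, 2.25, 2.5, 2.75 and 3. About 100 repeats per setting, put through the same functions, will show which tool misses or invents peaks for those shapes and what spacing I could detect. I'll favour the one that behaves better. Granule sizes may be skewed or the classes unequal, and the 2.5 SD detection threshold isn't established for those cases, so I won't promise the team that resolution.

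If neither tool finds several modes, my sentence will say "no evidence of multimodality". It won't claim a single population, because equal Gaussian groups less than 2 SD apart share one peak anyway. If p is small and the new plot has clear peaks, I'll replace the script's figure and tell the team that the diameters are multimodal by Hartigan's dip test and `MDplot`.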